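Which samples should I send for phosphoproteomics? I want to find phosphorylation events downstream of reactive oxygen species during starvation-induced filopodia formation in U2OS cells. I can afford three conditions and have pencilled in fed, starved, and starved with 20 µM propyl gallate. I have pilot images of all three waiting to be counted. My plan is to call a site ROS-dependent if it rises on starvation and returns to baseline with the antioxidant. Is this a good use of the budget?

Your third condition should probably be starvation plus catalase. Propyl gallate increases filopodia in starved U2OS cells, most likely because it behaves as a superoxide dismutase mimic and generates extra H₂O₂ outside them. Since H₂O₂ appears to be the messenger, the sites you want could stay high or climb, and your filter would discard them. Tempol could have the same drawback.

Validate the replacement by microscopy before paying for mass spectrometry.

1. Use LifeAct as the marker. Avoid fascin overexpression, which can add filopodia, and antioxidant antifades, which can suppress them.
2. After two rinses, incubate for two hours in glucose-free DMEM with 20 mM HEPES and 5 mg/mL BSA. Include glucose add-back to distinguish glucose loss from serum loss.
3. Run that starvation with and without 60 µg/mL catalase. Your sample choice rests mainly on this pair. Heat-inactivated catalase checks that any effect needs enzyme activity.
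4. Expose cells in complete medium to 0.2 mM H₂O₂ for two hours, alongside untreated fed cells.
5. Test your gallate dose under fed, starved, and starved-plus-catalase conditions against matched ethanol.
6. Measure filopodia number separately from length. Using mean counts within each biological replicate, compute the fraction inhibited as (starved − starved with catalase) / (starved − fed).

A fraction approaching one, together with induction by added peroxide, justifies submitting fed, starved, and starved-plus-catalase samples. You are on firmer ground still if catalase erases the extra filopodia caused by gallate.

Describe the reversed sites as candidates downstream of extracellular H₂O₂, because catalase does not enter the cells. If it leaves the counts unchanged, hold the submission, since an internal oxidant could be involved and would need another intervention.

The supporting evidence is narrow, and the mechanism is inferred. Gallate might also release peroxide by oxidizing in medium. Counting your pilot images will give you a first estimate of the enhancement in your hands.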